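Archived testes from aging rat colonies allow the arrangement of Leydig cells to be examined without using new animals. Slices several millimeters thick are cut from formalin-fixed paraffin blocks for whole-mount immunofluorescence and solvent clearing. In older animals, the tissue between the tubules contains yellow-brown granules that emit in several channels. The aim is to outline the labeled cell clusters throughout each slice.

Pigmented tissue of this kind should be treated with copper sulfate before immunolabeling. Peroxide frequently leaves enough lipofuscin fluorescence to imitate stained cells. Quenching after staining remains acceptable for thin sections, but in cleared blocks it sacrifices specific signal and may yield no better contrast. An effect on bound fluorophores is the likely, though unproven, cause.

Following delipidation, bleaching, and washing, slices are agitated gently in 10 mM copper sulfate in 50 mM ammonium acetate (pH 5) for three hours at room temperature, away from light. They receive two 60-minute PBS washes and an overnight wash before permeabilization, blocking, and labeling. A single treatment persists through the subsequent weeks of processing. Lightly pigmented specimens may need none.

The sequence rests on qualitative work with human tissue and has had uneven success in other laboratories. Validate it on paired slices with and without pretreatment, alongside controls lacking primary antibody. Under the same acquisition conditions, pigment should weaken while background-subtracted labeling is preserved at both the periphery and the center.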